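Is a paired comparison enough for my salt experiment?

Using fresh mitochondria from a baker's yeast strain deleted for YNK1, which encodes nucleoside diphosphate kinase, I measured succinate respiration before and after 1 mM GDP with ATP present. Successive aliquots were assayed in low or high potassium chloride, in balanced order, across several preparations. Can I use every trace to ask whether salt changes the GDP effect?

GDP stimulation in fresh yeast mitochondria can fall from about 2.3-fold in the first trace to a lasting 1.25-fold, which calls for separating that trace and confirming a plateau. However, the stimulation requires ADP made by nucleoside diphosphate kinase, and your strain lacks the enzyme. GDP may instead slightly depress its respiration.

So yes, keep every valid trace, including the first. Subtract each baseline from the rate after GDP, average by salt level within each preparation, and compare those paired means, treating preparations as your replicates.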